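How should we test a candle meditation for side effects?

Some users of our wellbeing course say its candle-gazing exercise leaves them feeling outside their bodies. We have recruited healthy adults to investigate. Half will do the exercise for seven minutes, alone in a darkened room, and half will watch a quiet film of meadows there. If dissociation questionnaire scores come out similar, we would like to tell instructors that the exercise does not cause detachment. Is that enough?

No, because similar scores could mean that both activities cause detachment. Sitting alone in low light and passively watching scenery can raise depersonalization/derealization (DPDR) in people with an average or strong tendency to dissociate. Your comparison could make a real side effect seem to vanish.

The most useful change is to keep the comparison group mentally active. Show them a neutral factual article, perhaps on the history of mosaics, for the same seven minutes in the same room and light. Ask them to read until you tell them to stop.

Collect trait dissociation on another day. Give DPDR and absorption scales before and immediately after the activity, since effects can fade within about ten minutes. Keep the two scores apart, because readers can become absorbed without feeling unreal. Then fit a repeated-measures model of condition × time × trait.

Reading has had little testing as a control, so examine the readers' own DPDR change at low, average and high trait levels. If it climbs, a lack of difference between groups cannot clear the exercise. Your conclusions will also apply only to healthy adults.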